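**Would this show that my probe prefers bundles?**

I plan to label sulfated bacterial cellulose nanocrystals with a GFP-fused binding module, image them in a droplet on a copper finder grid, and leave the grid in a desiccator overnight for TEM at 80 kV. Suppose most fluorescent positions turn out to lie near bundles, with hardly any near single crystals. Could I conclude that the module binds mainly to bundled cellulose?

**Best answer**

Your signal and your structure would be recorded on opposite sides of a drying step. Free particles get herded together as their solvent recedes, so the final arrangement can be a product of the preparation.

Well-labelled single crystals could therefore give you the spots, then collect into bundles overnight. You would credit the probe with a preference it may not have, so that result wouldn't support your claim.

The crystals need to be held from the first image onward. Predrying dims GFP severely, whereas 1% gelatin keeps them bright, separate and stationary without hiding them in TEM. Mix 0.002 mg/mL labelled crystals 1:1 by mass with 2% gelatin, warm for 15 minutes at 45 °C, and cool. Apply 5 µL, blot after 2 minutes, and image promptly. Dry without washing or staining, and classify a spot as single or bundled only where its neighbours also line up.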